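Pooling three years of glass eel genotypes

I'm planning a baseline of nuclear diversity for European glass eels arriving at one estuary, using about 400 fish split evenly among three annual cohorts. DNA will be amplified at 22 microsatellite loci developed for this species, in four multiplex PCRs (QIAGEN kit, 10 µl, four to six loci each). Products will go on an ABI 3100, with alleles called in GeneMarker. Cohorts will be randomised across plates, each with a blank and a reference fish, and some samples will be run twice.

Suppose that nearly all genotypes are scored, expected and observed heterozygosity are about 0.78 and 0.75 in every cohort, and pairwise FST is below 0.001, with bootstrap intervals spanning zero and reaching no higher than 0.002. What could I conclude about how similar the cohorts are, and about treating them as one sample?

A glass eel carries the genotype fixed at fertilisation through its ocean drift, capture and preservation. Stress and waiting do not alter its repeat lengths. Its DNA could fragment after death, but microsatellite targets are short, and nearly complete scoring argues against serious damage. The molecule reaching the PCR still represents the fish that arrived.

During each annealing step, an allele with a mutated primer site may go uncopied, making a heterozygote look homozygous. Such null alleles are plausible in a species this diverse, and repeat runs would not reveal them. However, the heterozygote deficit is only 0.03 out of 0.78, or about 4%. Attributing all of it to nulls implies an average null frequency of roughly 2%. Hiding meaningful differentiation would require much commoner nulls across many loci, whereas this level would barely move FST. One or two loci could carry most of the deficit, which per-locus values would show, but they would hardly conceal a signal in the other twenty.

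In the capillary, the copied fragment might migrate slightly differently between runs and receive the wrong size. The reference fish tracks that drift, and randomisation spreads it across cohorts. Miscalling would have to be extensive to erase real differences, which is unlikely with these controls.

The cohorts could therefore be described as having essentially the same diversity and very similar allele frequencies at these markers. With about 133 fish each and 22 variable loci, the intervals put an informative ceiling of about 0.002 on pairwise FST, consistent with the European eel's largely panmictic breeding. Pooling them as one baseline of about 400 fish is justified, with cohort labels retained and the small heterozygote deficit reported. The conclusion covers these markers, this estuary and these three years, and does not establish identity at loci under selection.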